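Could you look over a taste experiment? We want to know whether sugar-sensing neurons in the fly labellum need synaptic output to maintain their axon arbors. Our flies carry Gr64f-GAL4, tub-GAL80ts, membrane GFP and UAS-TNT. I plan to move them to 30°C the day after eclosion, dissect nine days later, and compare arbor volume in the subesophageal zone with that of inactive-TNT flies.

Reduce the dose first. Tetanus toxin can injure axons, particularly in young flies and with warmer induction, and your inactive control cannot distinguish injury from silencing. Rear at 17°C, hold adults there about eight days, then give both genotypes roughly four days at 27.5°C. Those values come from one olfactory neuron class, so pilot them in your taste neurons. Score coded samples for beading, fragmentation and axon loss, and check that downstream sugar responses are blocked. Measure arbors under the gentlest schedule that stops transmission.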